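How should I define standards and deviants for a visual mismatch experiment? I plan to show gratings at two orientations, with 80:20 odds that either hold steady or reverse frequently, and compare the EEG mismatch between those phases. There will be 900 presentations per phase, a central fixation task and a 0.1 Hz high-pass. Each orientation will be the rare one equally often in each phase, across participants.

**Best answer:** People usually worry first about physical differences between the stimuli, but your balanced orientations take care of those.

What I'd watch is that your definition also sets your sample size, and you're after the gap between two effects. Such a gap is generally small, yet inherits the uncertainty of all four underlying means. Conventions developed to demonstrate an effect can thus be too wasteful for comparing it across conditions.

Suppose that you borrowed the auditory convention of five identical predecessors. Assuming independent draws, you'd keep about 59 deviants per phase, and fewer after blinks. With tones and a filter as mild as yours, that gives a convincing mismatch but an unreliable test of its modulation. I'd suspect the same in vision, where you might then report equal responses in phases that really differ. How quickly gratings establish an expectation is something that the auditory evidence can't tell you.

Start by calling an orientation change a deviant whenever at least two identical gratings precede it. Use the third grating in each run as the standard, and apply both definitions in both phases. That should give about 144 deviants per phase and cut measurement error by roughly a third, but count them in your own presentation lists. Pilot the task to see whether changes after short runs produce a visual mismatch, using electrodes and latencies appropriate to vision.

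If they do, preregister two predecessors as primary and five as a sensitivity check. Plot both interaction estimates with their confidence intervals. If the longer history merely costs trials, the estimates should roughly agree, with the two-grating interval the tighter one.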